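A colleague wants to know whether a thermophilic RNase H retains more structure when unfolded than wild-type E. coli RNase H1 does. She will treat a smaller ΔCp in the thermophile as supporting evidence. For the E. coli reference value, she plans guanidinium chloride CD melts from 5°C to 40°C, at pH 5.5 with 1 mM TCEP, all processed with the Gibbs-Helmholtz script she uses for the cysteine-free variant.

The comparison depends on the E. coli reference, and this plan will push that number down. Below 15°C, the wild type's apparent ΔG holds roughly steady. A curve forced through those values is shallower and returns a smaller ΔCp. If the thermophile really has the lower value, the gap will narrow, and she could dismiss evidence for residual structure.

Experience with her variant offers no reassurance, because the plateau requires C63. Reducing agent does not abolish it.

She should collect the whole wild-type series, replicating 5°C and 10°C, but take her reference from 15°C to 40°C and tabulate the colder results separately. That range has been used before, though whether it gives a truer ΔCp has not been measured.

The thermophile needs its own assessment. She should predict its cold values from at least five warmer temperatures and keep them if replicates follow a well-constrained prediction.

I recommend proceeding, with the difference between the proteins calculated both with and without the cold data. She should base her structural argument on whatever holds under both calculations.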